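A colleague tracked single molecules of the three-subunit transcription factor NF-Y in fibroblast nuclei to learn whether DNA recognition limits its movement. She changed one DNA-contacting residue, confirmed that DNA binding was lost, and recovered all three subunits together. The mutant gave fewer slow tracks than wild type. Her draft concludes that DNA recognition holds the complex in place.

Checking only ligand binding and assembly is customary, but an intact complex can lose a slow protein partner and speed up for that reason. She should purify both versions through an unmutated subunit and compare endogenous chromatin-bound partners per recovered complex across replicates. If those contacts weaken, the tracks cannot single out DNA recognition. She then needs a substitution that preserves them, ideally two. Each replacement must demonstrably lose DNA binding and promoter activation in her hands, since normal movement in a still-functional mutant would exclude nothing.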